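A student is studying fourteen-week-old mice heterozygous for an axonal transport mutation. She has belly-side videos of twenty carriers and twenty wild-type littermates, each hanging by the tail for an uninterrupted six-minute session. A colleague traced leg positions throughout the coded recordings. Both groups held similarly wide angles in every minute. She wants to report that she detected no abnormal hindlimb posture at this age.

**1. When can normal posture during suspension be falsely reassuring?**

It can mislead when observation ends after the customary 10–30 seconds. An animal with mild neuropathy may remain spread for a minute or two and narrow only afterward, whereas most healthy animals stay spread through minute six. A simple yes-or-no score can also overlook incomplete closure.

**2. Does that concern apply to her recordings?**

It does not. Her sessions ran for six minutes without a rest, and the angles were followed throughout, including minutes 4–5, when delayed narrowing would be expected. Her controls also behaved as they should. The straightforward negative reading is correct, and suspending the mice again would stress them needlessly.

**3. What should she put in her report?**

She should go ahead and write, "No difference in hindlimb angle was detected during six minutes of continuous tail suspension at fourteen weeks." She should show the angles with each mouse counted once. This conclusion concerns posture at that age and does not rule out nerve abnormalities or later onset.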